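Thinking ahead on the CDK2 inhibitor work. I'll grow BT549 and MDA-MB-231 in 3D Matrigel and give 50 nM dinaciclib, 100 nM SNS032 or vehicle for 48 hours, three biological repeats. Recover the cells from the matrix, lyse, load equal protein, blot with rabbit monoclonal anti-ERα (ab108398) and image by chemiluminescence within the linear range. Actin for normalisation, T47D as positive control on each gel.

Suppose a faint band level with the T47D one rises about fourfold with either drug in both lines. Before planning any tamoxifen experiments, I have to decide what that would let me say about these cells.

Let's follow the protein from culture to band. Over 48 hours, both drugs can arrest or kill cells, and both inhibit transcriptional kinases, including CDK9. We therefore measure the recovered survivors, and cannot credit CDK2 alone.

During recovery, leftover Matrigel could inflate total protein, but actin corrects for that dilution. To manufacture our result through normalisation, actin per cell would have to fall about fourfold, which is unlikely for such a stable protein and should show in the raw bands.

At detection, could another protein near 66 kDa bind the antibody? A faint band makes that worth asking, and T47D establishes only position. However, an impostor would have to bind this monoclonal, co-migrate and rise with both drugs in both lines. Carried-over albumin has the right size, but washing should remove most of it. ERα remains the likelier reading, and ESR1 knockdown would confirm it.

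We could say that both inhibitors raise a low level of ERα-immunoreactive protein about fourfold in these 3D cultures, consistent with partial re-expression. That may still be far below T47D, and does not establish functional receptor. It justifies testing oestrogen-responsive transcription and then 4-hydroxytamoxifen sensitivity against inhibitor alone.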